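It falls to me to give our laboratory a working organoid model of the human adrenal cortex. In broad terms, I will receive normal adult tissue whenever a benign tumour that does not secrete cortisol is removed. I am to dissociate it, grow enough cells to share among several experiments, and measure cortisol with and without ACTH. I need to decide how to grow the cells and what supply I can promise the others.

Most people would reach for Matrigel first, as it serves so well for epithelial organoids. With primary adult human adrenocortical cells, though, embedding gives adherent growth, and the bulk of the cells are lost at passaging. A different harvesting method might help if attachment is to blame, but I have no need to gamble tissue on that. Suspension already works: the cells organise themselves into passageable organoids, largely positive for NR5A1 and CYP11B1, and ACTH increases their cortisol secretion.

So I need a surface they will not stick to. Two hours of 1.6% Pluronic F-127 in PBS at room temperature, then two PBS rinses, will give me that in ordinary 24-well plates. Each well gets 30,000 freshly dissociated cells in organoid medium containing WNT3A, R-spondin1, EGF and the FGFs, refreshed every third day.

I cannot promise an endless supply, because the brisk early growth slows considerably at around the third passage. I will grow each specimen without matrix, count the cells at every split, and tell the others to have their experiments ready by passage three.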